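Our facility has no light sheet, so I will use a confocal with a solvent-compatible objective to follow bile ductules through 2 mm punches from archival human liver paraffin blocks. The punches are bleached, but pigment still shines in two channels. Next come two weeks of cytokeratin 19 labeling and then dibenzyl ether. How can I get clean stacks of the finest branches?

Treat the punches now, before any antibody. Soak them for three hours in the dark in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. Follow with two hour-long PBS washes and one overnight. The pigment should stay dim through clearing. Saving copper until after labeling, as on slides, risks extinguishing your fine branches whichever microscope you use.

Experience varies among labs, so first image treated and untreated punches, plus no-primary controls, at fixed laser power and gain. Confirm that pigment falls while background-subtracted labeling holds, both superficially and deep inside.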